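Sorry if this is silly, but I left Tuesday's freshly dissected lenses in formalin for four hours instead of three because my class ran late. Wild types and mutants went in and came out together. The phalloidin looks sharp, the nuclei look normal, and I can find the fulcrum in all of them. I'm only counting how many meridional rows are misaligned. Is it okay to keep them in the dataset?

Yes, keep them. An extra hour in formalin is very unlikely to change row alignment, and both genotypes had the same treatment. Sharp phalloidin, normal nuclei and a visible fulcrum mean you have everything you need for counting.

Just record the four-hour fixation in your notebook and score them as usual, ideally blind to genotype. Stick with three hours for future batches. The difference would mainly matter if you later compared staining intensity across batches or used a fixation-sensitive antibody.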